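A single dye at the tip of a tethered DNA molecule tells a microscopist where to watch for protein binding. It can also attract the protein's own label. These false arrivals occur precisely at the DNA, so they survive background subtraction and recur in every repeat.

When a marker changes its carrier's interactions, replication reproduces the error.

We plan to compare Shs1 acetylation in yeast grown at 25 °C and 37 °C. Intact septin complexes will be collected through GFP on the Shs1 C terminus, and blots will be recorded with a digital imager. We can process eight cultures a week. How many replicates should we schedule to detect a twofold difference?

Any calculation here rests on a marked molecule, so match the parts first.

- The carrier, formerly DNA, is Shs1.
- The marker, formerly a dye, is GFP.
- The distorted reading, formerly binding, is acetylation.

Binding reads high, whereas Shs1 acetylation happens to read low. Repeated faint bands could wrongly suggest that temperature has no effect.

C-terminal GFP suppresses the Shs1 signal, and extra cultures cannot restore it. Switch to Cdc11-GFP as bait and read untagged Shs1 on a 7.5% gel. Spend the first week on four independent cultures per temperature, divide each acetyl-lysine signal by the Shs1 recovered, and set the final replicate number from the scatter of those native ratios.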